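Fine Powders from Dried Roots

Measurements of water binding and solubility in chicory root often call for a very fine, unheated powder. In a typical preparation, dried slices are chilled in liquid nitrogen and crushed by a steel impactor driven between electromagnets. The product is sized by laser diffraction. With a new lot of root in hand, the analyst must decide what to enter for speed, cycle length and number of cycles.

Counting impacts suggests that the fastest setting should win. Yet a plot of diameter against rate can be U-shaped, with a roughly twofold penalty at maximum speed that prolonged milling fails to repay. Speed must therefore be settled before time.

Begin at 10 per second, using four 3-minute cycles, a 5-minute precool and 1-minute cooling intervals. Apply the same timing to equal working loads at 8, 12 and 15. For each product, obtain D[3,2] = 1/Σ(vᵢ/dᵢ) from the volume fractions vᵢ and diameters dᵢ, and examine D90, the size below which nine-tenths of the volume falls. Take the rate giving the finest distribution, searching closely around it because the trough may be narrow.

Next, explore cycles lasting 1 to 5 minutes at that rate, and accept the briefest that gives essentially the full reduction. Finally, replicate the preferred rate and its neighbors from unground root.

Where trials are impossible, use four 4-minute cycles at 10 per second. This default has a slender evidence base, and another root, load or vial may shift the optimum.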